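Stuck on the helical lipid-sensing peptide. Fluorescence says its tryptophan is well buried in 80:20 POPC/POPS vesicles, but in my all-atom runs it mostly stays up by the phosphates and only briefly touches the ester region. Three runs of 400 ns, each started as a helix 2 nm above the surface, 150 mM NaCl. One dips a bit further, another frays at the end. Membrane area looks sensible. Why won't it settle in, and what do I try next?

My best bet is insufficient sampling. A helix must push headgroups aside to settle in, which can take microseconds, and your deeper run may be starting to do so.

The quickest test is to start from the other side. Embed the helix parallel to the surface at glycerol depth, hydrophobic face inward, removing a few lipids from that leaflet to make room. Release restraints over 20 to 50 ns, then run three replicas of about 1 µs, extending your deeper run alongside. If the embedded copies stay down, slow entry is likely, and convergence from both directions would be convincing.

If they come back up, check the chemistry. Match terminal caps to the real peptide, since unintended charges encourage fraying and oppose burial, and try neutral forms of any acidic residues facing the lipids. Next, suspect the force field. Excess sodium binding can screen POPS, so use the recommended ion corrections. If the peptide senses packing defects, small vesicles may also admit it more readily than your flat patch, which you can probe by expanding the area 5 to 10%.

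Should the starting points still disagree, try replica exchange umbrella sampling along depth. Before paying for that, check what the fluorescence measured. A blue shift or acrylamide protection reports shielding, so compare it with simulated indole hydration. Quenching by brominated lipids gives a more direct depth.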